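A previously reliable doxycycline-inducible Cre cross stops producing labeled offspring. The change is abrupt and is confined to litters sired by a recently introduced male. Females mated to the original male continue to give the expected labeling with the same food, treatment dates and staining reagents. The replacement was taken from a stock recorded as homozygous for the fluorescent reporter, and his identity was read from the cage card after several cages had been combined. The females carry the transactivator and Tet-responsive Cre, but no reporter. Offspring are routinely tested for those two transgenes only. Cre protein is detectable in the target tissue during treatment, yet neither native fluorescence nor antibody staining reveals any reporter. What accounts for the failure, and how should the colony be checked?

The replacement male most likely carries no reporter and was misidentified when the cages were combined. He is the only possible source of that allele, so his pups can make Cre but have nothing to recombine, and your routine genotyping would miss it. The original male's litters clear the food and reagents, and detectable Cre shows that induction works.

Take a fresh ear biopsy from him and run a PCR that distinguishes reporter and wild-type alleles, with the original male, a wild-type mouse and water as controls. Test stored DNA from his unlabeled pups too. A true homozygote passes the reporter to every pup, and a heterozygote to about half, so heterozygosity wouldn't explain several completely blank litters.

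If he and the pups are negative, retire him and use the original male or a verified homozygote. If they carry a reporter, confirm with an allele-specific assay that it's the intended one, since generic Rosa26 assays can confuse lines. Only then test for stop cassette excision in target tissue and investigate a defective or silenced allele.

Genotype everything from the combined cages, along with the source stock's breeders, in case the homozygous record is itself wrong. Trace any other matings those animals entered. From now on, permanently mark and genotype each breeder before pairing, and add the reporter to the offspring panel.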